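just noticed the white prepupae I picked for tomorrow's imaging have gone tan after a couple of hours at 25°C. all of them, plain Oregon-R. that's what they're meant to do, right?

Yes, that's exactly what they should do. The white stage lasts only about an hour at 25°C, then the case tans as the cuticle hardens. Keep them somewhere humid at 25°C and count their age from when you picked them white, and they'll be fine for tomorrow.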